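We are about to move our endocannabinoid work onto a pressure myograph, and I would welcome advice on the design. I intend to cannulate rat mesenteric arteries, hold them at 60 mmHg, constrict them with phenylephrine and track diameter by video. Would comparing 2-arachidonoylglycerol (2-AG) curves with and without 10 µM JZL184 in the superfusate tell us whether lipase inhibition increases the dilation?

Drop to 300 nM JZL184 for 40 minutes, which is enough to enhance 2-AG relaxation in wire-mounted rat mesenteric arteries. Higher concentrations may relax the vessel unaided, and your camera would record that widening as extra dilation to 2-AG.

First, in a few constricted pairs, give one artery inhibitor alone and the other matched vehicle. Track diameter through the incubation and the time needed for a full curve. If the treated arteries widen more, lower the concentration and retest. If they stay equally constricted, proceed with your 2-AG curves.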